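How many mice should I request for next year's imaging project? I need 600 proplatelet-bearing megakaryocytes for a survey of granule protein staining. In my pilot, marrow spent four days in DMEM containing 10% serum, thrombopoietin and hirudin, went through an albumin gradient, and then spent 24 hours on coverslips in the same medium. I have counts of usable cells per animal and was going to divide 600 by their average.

That division could overstate the animals you need, because the pilot's final day in serum probably suppressed your yield. Cells make proplatelets almost exclusively in G1, and serum starvation seems to retain them in that phase.

Redo the pilot before ordering. Mature the marrow in serum as before, then wash the enriched cells gently and put them immediately into warm DMEM without serum. Hirudin is no longer required at that point. Since laboratories disagree about the benefit, divide at least three independent preparations between this medium and your original one, with matched thrombopoietin.

At 24 hours, check viability and count cells with beaded, tubulin-positive extensions. Budget from absolute numbers, as percentages climb when round cells are lost. Scale each count to a whole animal, then use mice = 600 / usable cells per mouse in the better medium, rounding up and allowing for failed cultures.

Reserve some cells for serum-containing coverslips. Starvation yields more tips of smaller size, which could affect how you interpret the staining pattern.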